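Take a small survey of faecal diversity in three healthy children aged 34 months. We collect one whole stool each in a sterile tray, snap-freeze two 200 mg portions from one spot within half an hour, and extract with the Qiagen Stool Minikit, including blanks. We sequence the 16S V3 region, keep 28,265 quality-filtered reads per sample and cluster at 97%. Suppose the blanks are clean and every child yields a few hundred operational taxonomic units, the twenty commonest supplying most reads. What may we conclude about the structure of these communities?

Clean blanks make reagent contamination an unlikely source of this richness, and at 28,265 reads we expect about 28 from a taxon making up 0.1% of the amplicons. Could sampling one spot mislead us? Proportions vary somewhat within a stool, which can reorder taxa or hide rare ones. However, 200 mg holds billions of bacteria, and to create this pattern falsely, different spots would need largely different dominant organisms in all three children. Mixing in the colon makes that implausible. We conclude that, at this depth and resolution, each child has a rich but strongly uneven faecal community, with a few dominant taxa and a long tail of scarce ones.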